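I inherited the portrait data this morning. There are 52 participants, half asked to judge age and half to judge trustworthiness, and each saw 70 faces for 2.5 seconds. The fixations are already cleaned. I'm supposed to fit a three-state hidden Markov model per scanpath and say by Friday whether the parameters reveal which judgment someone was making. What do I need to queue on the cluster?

Ordinarily I'd fit once, cross-validate and permute, but that treats the fitted parameters as if they were measurements. With so few fixations they depend on the random start, and every permutation would inherit the same accident. Even my 70-face average could be significant under one seed and unremarkable under the next.

So the seed loop goes around the entire job. I'm committing now to seeds 1 through 10, refitting every model each time, with three consistently ordered states.

Fifty-two scanpaths per classifier won't support a couple of dozen features, so I'll begin with the first principal component. Scaling, the component and the discriminant get learned inside each training fold, with both tasks scaled together.

Each seed also needs about 2,000 reassignments of task among participants, each cross-validated afresh. If those average well over 50%, I'll hunt for a leak before interpreting anything.

Friday's table will have ten rows showing mean accuracy, median accuracy, shuffled accuracy and p. I don't get to pick a favorite. If the rows disagree on significance, I'll write "fragile". If they agree, I can claim a stable computation, though replication would take new data.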